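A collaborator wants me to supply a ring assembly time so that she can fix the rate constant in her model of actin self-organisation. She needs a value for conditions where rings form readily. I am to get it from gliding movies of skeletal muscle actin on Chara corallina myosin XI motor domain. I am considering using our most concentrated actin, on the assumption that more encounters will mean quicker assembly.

That assumption would put the wrong timescale into her model. Filaments do have to meet, but on a heavily covered surface they tend to stream, and rings become both rare and late. I could hand her a time two or three times too long, which she would then attribute to the motor.

I will therefore work at 2.4 µM actin, for a coverage near 15 filaments/µm², where stable rings should take about 10 minutes. With myosin at the level where single-filament curvature plateaus, and methylcellulose left out, I'll attach the actin, rinse without ATP and define ATP addition as time zero. My tracer count, divided by the product of field area and labelled fraction, will tell me the actual coverage.

Twenty minutes of dimly lit recording should let me distinguish lasting rings from early ones that break up. Any chamber that just keeps streaming will be repeated at lower density. I'll send her the time to stable rings together with the measured density, and ask her to fit the model at that density.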